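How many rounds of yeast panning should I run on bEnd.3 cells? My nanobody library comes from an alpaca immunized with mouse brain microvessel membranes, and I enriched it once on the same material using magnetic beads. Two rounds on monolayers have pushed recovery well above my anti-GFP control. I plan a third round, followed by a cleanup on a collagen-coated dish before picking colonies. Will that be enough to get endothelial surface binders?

Restart from the bead-enriched pool, and begin every round by incubating the yeast on decellularized bEnd.3 matrix, transferring only unbound yeast to live cells. Microvessel membranes can carry extracellular matrix, so matrix binders may outnumber surface binders. Monolayers deposit matrix too, letting both kinds beat anti-GFP. A late collagen cleanup would probably miss most, since it lacks most matrix antigens.

Calculate yeast recovered divided by yeast applied for each substrate. Stop when cell recovery far exceeds both matrix recovery and your control. Evidence for subtraction's separate contribution is thin, so test picked clones on both substrates.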